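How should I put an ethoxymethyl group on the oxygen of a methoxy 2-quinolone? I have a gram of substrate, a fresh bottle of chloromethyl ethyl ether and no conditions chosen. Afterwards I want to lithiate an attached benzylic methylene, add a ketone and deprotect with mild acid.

Best answer: You have two nucleophilic sites, and an electrophile unlike those behind the standard advice for choosing between them. Advice of that sort may not survive a change of mechanism. The books will suggest silver in a non-polar solvent, but your reagent's oxocarbenium character probably weakens that precedent, and you might unknowingly install an N-bound group that resists your acid.

With methoxy pyridones, silver carbonate can give solely the N-isomer, which can turn purple with LDA without adding to ketones. Less polar solvents also favour nitrogen, while DIPEA in DMF gives about 4:1 O:N. Quinolones need their own check: scant evidence suggests they can react on nitrogen even in DMF, and still add.

Start small, with 2 equivalents of DIPEA and 3 of the chloride (volatile and carcinogenic) in dry DMF for 3 hours. Look for the methylene carbon near 91 ppm (O) or 71–78 ppm (N), and test both addition and cleavage before committing your gram.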